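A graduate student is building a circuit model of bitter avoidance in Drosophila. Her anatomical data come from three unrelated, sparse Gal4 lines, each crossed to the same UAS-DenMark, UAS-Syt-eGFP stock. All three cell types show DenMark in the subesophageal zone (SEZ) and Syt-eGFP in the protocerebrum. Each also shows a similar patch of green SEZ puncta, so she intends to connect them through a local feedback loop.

**What could a hurried model get wrong?**
It could build feedback from false output sites. Limited evidence suggests that this reporter stains the SEZ regardless of driver, so the recurring patch is suspect.

**What should she do first?**
She should cross the stock to Gal4-free flies, then stain and image those progeny and her experimental brains identically. Only puncta that clearly exceed these controls and follow membrane-labeled branches in single sections count.

**What belongs in the model meanwhile?**
She should include provisional SEZ input and protocerebral output. The loop stays out, with local output unproven rather than excluded.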